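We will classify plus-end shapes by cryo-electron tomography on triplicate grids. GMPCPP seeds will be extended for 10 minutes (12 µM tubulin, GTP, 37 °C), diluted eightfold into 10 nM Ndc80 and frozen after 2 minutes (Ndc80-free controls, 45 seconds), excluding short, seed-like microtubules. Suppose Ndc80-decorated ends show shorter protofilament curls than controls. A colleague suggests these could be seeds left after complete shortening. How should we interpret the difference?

Your colleague's idea has a sound basis, because dilution leaves only 1.5 µM tubulin and unprotected extensions can disappear within two minutes. However, ten minutes of growth should add roughly several micrometres, and you exclude short, seed-like microtubules. Bare seeds would have to pass that filter often enough to dominate your sample, which is unlikely if the cutoff exceeds the usual seed length. Nor should GMPCPP carried over with the seeds stabilise the extensions, since GTP will be in large excess and binds tubulin more tightly.

The unequal waits also deserve thought. Curls form and break off within seconds, so an extra 75 seconds should not itself shorten them, and the earlier control time lets you catch ends before they vanish. Evaporation or cooling could affect curls, but should be minor in a warm, humid chamber. The longer wait does select for surviving microtubules, so your result describes protected ends.

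I would interpret the shorter curls as a feature of Ndc80-stabilised GDP extensions compared with freely shortening ends, with residual seeds an unlikely explanation. Show the retained lengths beside the seed lengths to answer your colleague. The images alone will not establish whether shorter curls cause the stabilisation or follow from it.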